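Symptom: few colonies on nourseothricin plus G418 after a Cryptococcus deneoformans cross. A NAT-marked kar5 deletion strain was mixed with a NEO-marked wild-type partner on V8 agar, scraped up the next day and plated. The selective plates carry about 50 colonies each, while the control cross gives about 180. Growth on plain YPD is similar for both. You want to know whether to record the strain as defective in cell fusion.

Likely cause: the cells fuse, but many products never grow. Your count is fusion multiplied by outgrowth. This species often joins its nuclei early, so blocking karyogamy can cut colonies three- to fourfold, even though a dikaryon carries both resistances. A wild-type partner does not rescue the loss, and neither does selecting at room temperature.

What to do: measure fusion without requiring growth. Label one parent fluorescently, mate for 24 hours, and inspect about 100 pairs joined by conjugation tubes per cross. Score the fraction with signal in both cells, then divide mutant by wild type to get F. Next, divide selective by YPD counts, correcting for dilution, and take the same mutant-to-wild-type ratio to get R.

How to read it: record a fusion defect only if F is low. If F is near 1, R/F approximates relative outgrowth, provided that pairs form equally often. Arrest or death remains an inference, so look for unfused nuclei and follow single products to see whether they grow.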